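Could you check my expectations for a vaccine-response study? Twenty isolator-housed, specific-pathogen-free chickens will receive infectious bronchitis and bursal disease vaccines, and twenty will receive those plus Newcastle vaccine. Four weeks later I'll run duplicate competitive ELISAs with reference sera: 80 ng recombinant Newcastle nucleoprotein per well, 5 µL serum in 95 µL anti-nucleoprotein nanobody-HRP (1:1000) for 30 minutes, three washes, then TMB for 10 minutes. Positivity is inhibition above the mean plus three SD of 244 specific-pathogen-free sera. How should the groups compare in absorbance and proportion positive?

Colour in this assay comes from bound nanobody-HRP, so absorbance falls when serum antibodies cover the nanobody's epitope. Antibodies raised by the other vaccines would have to block that same site to interfere. Bronchitis virus is a coronavirus and bursal disease virus is a birnavirus, both unrelated to this paramyxovirus, so that is very unlikely.

Birds given only those two vaccines should therefore have high absorbance, close to the negative reference, with none positive or an occasional borderline result. Four weeks is ample for a response to the abundant, immunogenic nucleoprotein, so Newcastle-vaccinated birds should have much lower absorbance, with all or nearly all twenty positive.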